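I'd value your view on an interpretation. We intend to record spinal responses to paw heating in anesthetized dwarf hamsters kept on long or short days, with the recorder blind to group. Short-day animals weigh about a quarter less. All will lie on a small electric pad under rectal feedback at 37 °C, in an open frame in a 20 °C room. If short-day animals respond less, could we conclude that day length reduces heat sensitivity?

Reviewers will think first of observer bias, which your blinding answers.

My hesitation is that you equalize an internal temperature by supplying whatever heat each subject lacks through one small surface. That surface runs hotter as the deficit grows or the contact shrinks. Subjects that match perfectly inside can therefore be receiving quite different treatment outside.

Your lighter hamsters probably touch less of the pad, and they may also differ in coat and metabolism, so I can't say which group will have the hotter belly. Noxious heat on the trunk can inhibit spinal responses to a stimulus elsewhere. If the short-day animals get more of it, you could see reduced sensitivity that comes from the pad. The result alone wouldn't support your conclusion.

The warning comes from mice, where heating only the floor to maintain a normal core can produce 44–47 °C at the skin contact and about 35 °C on the back. Hamsters on your pad need their own measurement. In both groups, place calibrated thin probes under the trunk, including directly over the heating element, and read each once the core is stable. If any exceeds about 39 °C, surround the frame with air near core temperature so the pad can run cooler. Aim for belly, back and rectum within 0.5 °C of target in both groups before comparing their responses.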